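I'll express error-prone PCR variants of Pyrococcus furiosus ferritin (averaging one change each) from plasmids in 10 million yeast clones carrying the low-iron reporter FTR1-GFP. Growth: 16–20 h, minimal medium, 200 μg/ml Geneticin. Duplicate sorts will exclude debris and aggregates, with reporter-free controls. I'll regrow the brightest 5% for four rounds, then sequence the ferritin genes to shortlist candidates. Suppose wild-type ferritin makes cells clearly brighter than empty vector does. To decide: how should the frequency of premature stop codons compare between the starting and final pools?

Functional ferritin sequesters iron, lowers the available cytosolic pool and raises FTR1-GFP. Most premature stops prevent cage assembly, so those clones should resemble the dimmer empty vector. At about one nucleotide change per gene, roughly a few percent of starting clones will carry a stop.

Could repeated sorting instead collect bright host variants, such as cells with defective iron uptake? Some may come through, but they arise independently of the plasmid, so they would carry stops at about the starting frequency. To erase the depletion, they would need to dominate the gate almost from the outset. They begin as a small minority, whereas much of the library makes working ferritin, which already gives a clear brightness advantage. Host variants could therefore soften the depletion in later rounds, but should not reverse it. For illustration, passing the gate at one third the usual rate would deplete stops roughly 80-fold over four rounds.

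Premature stops should be much rarer in both final pools, except perhaps those near the C-terminus that leave ferritin functional.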